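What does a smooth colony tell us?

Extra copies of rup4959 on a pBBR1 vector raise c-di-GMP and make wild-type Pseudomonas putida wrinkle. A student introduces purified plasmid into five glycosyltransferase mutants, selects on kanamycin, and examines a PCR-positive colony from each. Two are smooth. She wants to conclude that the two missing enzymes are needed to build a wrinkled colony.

Wrinkling requires both a working cyclase and a responsive host, so smoothness means either could have failed. Resistance and PCR establish only that certain plasmid fragments survive. Implicating the host therefore requires excluding plasmid damage.

First, make damage less likely by mating the recipient with an E. coli donor and pRK600 helper. On one laboratory's evidence, electroporation rearranged these plasmids and conjugation did not. Next, because clones can differ, score at least 50 exconjugants after 48 hours. Finally, sequence plasmid from smooth clones, cure them, remate and score 50 more. Smoothness that survives replacement points to the chromosome, and complementation identifies the gene.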